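On a filter of seawater plankton, the symbiont Richelia normally glows orange inside its diatom hosts. In certain blooms it glows red instead, for unknown reasons, and blends with the host's chloroplasts. Those hosts look uninhabited until living cells are gently crushed on glass.

In mixed cultures of rat brain, the stain IB4 similarly picks out rounded microglia while leaving branched ones almost invisible. An antibody that labels both shapes recovers them. In both fields, the visible specimens persuade the observer that the method works for all, and the remainder are recorded as missing.

Consider a worked case from protein analysis.

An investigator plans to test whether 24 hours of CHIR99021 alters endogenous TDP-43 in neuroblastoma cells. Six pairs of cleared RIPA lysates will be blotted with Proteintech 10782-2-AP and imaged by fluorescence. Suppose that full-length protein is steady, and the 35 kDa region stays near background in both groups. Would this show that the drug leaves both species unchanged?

The full-length band, like the orange symbiont or rounded cell, is measured adequately, so that half of the claim is reasonable. The fragment may belong with the hidden forms. Comparing two background readings favours a finding of no effect, even though this drug can more than halve the fragment.

Despite immunogen overlap, 10782-2-AP can fail to detect the fragment at basal levels. The resemblance to the other cases is one of pattern, as the cause here is unknown. The investigator should start with Abcam ab57105 at 1:1,000 overnight at 4°C. Findings differ among laboratories, so she must confirm a vehicle band strong enough to reveal such a decline, then normalise it to both loading control and full-length protein.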